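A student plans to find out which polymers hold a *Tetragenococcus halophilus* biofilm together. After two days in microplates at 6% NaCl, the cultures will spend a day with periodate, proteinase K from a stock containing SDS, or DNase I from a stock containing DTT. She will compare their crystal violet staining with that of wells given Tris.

**How are such assays usually read, and what fails here?**
Each drop implicates a polymer. Here, however, periodate and the protease with SDS increase staining, while the DNase I preparation decreases it.

**Does an increase prove extra biofilm, or a missing polymer?**
It proves neither. The signal depends both on what survives washing and on how much dye that binds.

**What should she do?**
Tris alone cannot separate enzymes from their additives. She should pair every reagent with its complete buffer and pick DNase I to reduce staining.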